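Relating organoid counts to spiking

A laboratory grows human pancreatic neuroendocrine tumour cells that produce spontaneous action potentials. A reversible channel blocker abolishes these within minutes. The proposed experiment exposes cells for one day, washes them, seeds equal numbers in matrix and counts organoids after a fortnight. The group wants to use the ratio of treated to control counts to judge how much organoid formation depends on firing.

Start with what a count reflects. As a simple illustration, let the logarithm of organoid yield be a constant plus bA, where A is total activity after seeding. We want the sign of b, which is positive if firing promotes growth.

Control cells fire at rate r for the assay duration T, so A = rT.

Under complete, continuous block, A = 0. Therefore ln(blocked/control) = −brT, and a positive b gives fewer organoids.

Pretreated cells are no longer blocked when seeded. They may also have compensated for silence by raising their excitability. If they fire at an extra rate e for a time d, then A = rT + ed, and ln(washed/control) = b × e × d. The same positive b now gives more organoids. Anyone who labels those cells as inhibited will infer the wrong sign.

The procedure follows from this difference.

1. Make continuous block the deciding condition. Supply drug in the matrix and at every feed, and verify that silencing persists.
2. Run vehicle and pretreatment with washout in parallel, reading the latter as possible stimulation.
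3. Count organoids at the end, since early viability may not change.
4. Apply all three conditions to non-excitable cells. Their firing rate is zero, so any response points to another drug action.
5. Test whether e is positive by measuring phospho-CREB before exposure, during it and at several times after washing. Confirm with calcium imaging or patch clamp.
6. Infer that firing promotes growth if maintained block lowers yield while sparing the non-excitable cells. A higher yield after washing fits the same explanation.

This model explains direction and does not predict size. Rebound has been inferred from signalling and growth in small-cell lung cancer, and needs checking in pancreatic cells. Because d is unknown, no waiting period before seeding can be assumed to remove it.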